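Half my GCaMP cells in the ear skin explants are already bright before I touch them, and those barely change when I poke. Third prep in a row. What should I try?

Those cells are most likely calcium-loaded from dissection damage, leaving GCaMP near saturation. Puff on 50 mM KCl: if dim cells respond and bright ones don't, that fits.

- Peel the ear gently in cold, oxygenated buffer, hold only the edges, and skip depilatory cream and enzymes where possible. Mount with minimal stretch, rest it for 30 minutes, and image away from cuts.
- Make fresh buffer, since three bad preps could share one bottle. Aim for 2 mM calcium, pH 7.4 and about 300 mOsm.
- If bright cells have filled nuclei even in gentle preps, suspect overexpression, and shorten the expression time or lower the viral dose.

Also check that the bright cells aren't simply clipping the detector, and compare with a fresh, unpeeled piece to see whether handling causes the brightness.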